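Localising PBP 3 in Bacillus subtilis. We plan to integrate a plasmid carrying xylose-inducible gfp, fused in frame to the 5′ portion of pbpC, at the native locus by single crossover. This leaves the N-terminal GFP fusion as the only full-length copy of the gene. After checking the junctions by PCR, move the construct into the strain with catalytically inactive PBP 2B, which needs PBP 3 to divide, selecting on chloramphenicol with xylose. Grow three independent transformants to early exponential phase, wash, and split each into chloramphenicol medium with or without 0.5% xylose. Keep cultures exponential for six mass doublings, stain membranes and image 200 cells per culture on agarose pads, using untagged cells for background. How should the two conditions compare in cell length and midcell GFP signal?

The genetics should put the only intact pbpC under xylose control, so the main question is whether GFP stays attached to its product. N-terminal fusions suit PBPs such as PBP 2B, which have a cytoplasmic tail and an uncleaved membrane anchor. PBP 3, however, has a lipoprotein-type signal peptide, with a lipobox cysteine about twenty residues in. After export, that cysteine is lipidated and signal peptidase II cuts immediately before it.

Your GFP sits upstream of that cut. Normal processing would therefore release working, untagged PBP 3 on the outer face of the membrane, leaving GFP inside on a signal peptide remnant. Because this is the protein's ordinary maturation route, it could affect most molecules. Neither junction PCR nor rescue of division would reveal it. Alternatively, GFP could obstruct export, in which case transformants in the inactive PBP 2B background would be scarce or sick even with xylose.

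Residual PBP 3 could also mask depletion, but six doublings dilute it roughly 64-fold. That should be enough unless induction greatly overproduces it or the promoter is unusually leaky.

Provided you recover transformants, I expect near-normal lengths with xylose and elongated cells or filaments without it, but no convincing PBP 3-specific midcell GFP signal in either. Induced cells will probably show cytoplasmic or general membrane fluorescence, which fades towards background on withdrawal. Septa may look brighter simply because they contain two membranes, so normalise GFP to the membrane stain. Before imaging, blot for GFP and PBP 3, or use fluorescent penicillin labelling, looking for roughly native-sized PBP 3 and a small GFP product in place of the approximately 100 kDa fusion. For localisation, use immunofluorescence with a pbpC deletion control in a wild-type PBP 2B background, or a C-terminal tag that tolerates export and is shown to be intact and functional.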